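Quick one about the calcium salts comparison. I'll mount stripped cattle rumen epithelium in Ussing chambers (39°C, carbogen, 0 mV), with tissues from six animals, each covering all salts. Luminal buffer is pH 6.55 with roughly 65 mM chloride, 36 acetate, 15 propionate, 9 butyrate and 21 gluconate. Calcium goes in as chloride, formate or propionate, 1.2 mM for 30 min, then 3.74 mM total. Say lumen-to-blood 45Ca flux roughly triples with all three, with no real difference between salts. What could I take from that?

I'll start with what the counts respond to, which is labelled calcium crossing from lumen to blood by any route. Provided the specific activity is determined for each period, the flux depends on available calcium and the tissue's permeability to it. Clamping at 0 mV removes the transepithelial electrical drive, but a one-way flux still includes both cellular and paracellular movement.

Could the added anions bind calcium differently and hide a difference between salts? At 3.74 mM calcium, each salt brings at most 7.5 mM anion. Formate and propionate bind weakly, with association constants of roughly a few per molar, so I estimate that they would change free calcium by only about 1 to 2% relative to chloride. The gluconate and 60 mM short-chain fatty acids bind considerably more, but they are common to every chamber. Masking a meaningful difference would take something like ten times that disparity, so I can dismiss it.

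Next, what would I see if no salt had any special effect? Calcium rises 3.1-fold, so either diffusion or an unsaturated transport pathway would give roughly triple the flux with all three. That matches your result, and I need no stimulation to explain it. It is also reasonable chemically, because once dissolved, the salts supply the same ion to nearly the same solution. Calcium propionate, for example, only lifts total short-chain fatty acids from 60 to about 67 mM, so any stimulation by those acids is already largely present in every group.

I would conclude that, in this rumen-like buffer, lumen-to-blood calcium flux rises about in proportion to concentration between 1.2 and 3.74 mM, and that formate and propionate offer no detectable advantage over chloride. That is a sound comparison of the dissolved salts at these doses. It does not identify the transport route or establish net active absorption, which would need the blood-to-lumen flux as well.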